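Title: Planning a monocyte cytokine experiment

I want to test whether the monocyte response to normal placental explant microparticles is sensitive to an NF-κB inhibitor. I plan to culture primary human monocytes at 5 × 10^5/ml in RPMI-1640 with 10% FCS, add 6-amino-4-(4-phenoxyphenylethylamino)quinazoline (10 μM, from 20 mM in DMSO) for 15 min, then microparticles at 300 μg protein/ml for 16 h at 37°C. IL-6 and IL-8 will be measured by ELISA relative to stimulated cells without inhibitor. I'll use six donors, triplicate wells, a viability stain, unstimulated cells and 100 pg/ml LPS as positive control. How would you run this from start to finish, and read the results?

If this misled you despite good controls, one unseen step would be the solvent addition. Your 2,000-fold dilution leaves only 0.05% DMSO, however, well below levels that usually suppress these cytokines appreciably. Simply match it across wells.

Another would be endotoxin entering during explant culture, since monocytes respond to tens of picograms per millilitre. Clean preparation makes this manageable, and a spiked endotoxin assay will check it. Finally, this quinazoline acts indirectly and also inhibits mitochondrial complex I, which a viability stain could miss. That is likely at 10 µM and limits mechanistic claims, although you can still establish sensitivity to the compound.

I would run it as planned. Prepare washed microparticles with pyrogen-free materials, rest the plated monocytes, add inhibitor or vehicle for 15 minutes, and stimulate without washing. Include inhibitor alone and with LPS. At 16 hours, clear and freeze the supernatants, stain the cells, and assay several dilutions alongside a cell-free microparticle blank. Subtract baseline and express each donor's result against their stimulated vehicle wells. A consistent fall with preserved viability means the response is inhibitor-sensitive, while no fall is informative if the LPS response drops. The stronger claim of NF-κB dependence would need agreement from a selective IKK inhibitor.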